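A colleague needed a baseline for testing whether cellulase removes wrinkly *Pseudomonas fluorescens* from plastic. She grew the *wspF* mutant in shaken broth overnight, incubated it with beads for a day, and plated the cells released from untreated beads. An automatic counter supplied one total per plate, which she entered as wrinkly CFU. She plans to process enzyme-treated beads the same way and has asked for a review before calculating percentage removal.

Count smooth and wrinkly colonies separately in the inoculum and in both bead treatments. The present baseline assumes that everything attached is wrinkly, yet this short schedule can leave around three colonies in ten smooth. Suppressors that save the expense of matrix are the probable source, so smooth colonies need not imply poor technique.

This matters because cellulase may release the two types unequally. Any smooth cells left behind would be recorded as wrinkly cells that withstood treatment.

Begin with three or more independently picked wrinkly colonies. Disperse and plate each overnight culture, then use it for both treated and untreated tubes. Record smooth / (smooth + wrinkly) for every sample. Convert wrinkly counts to CFU per bead by multiplying by the dilution factor and the ratio of recovery volume to plated volume. Percentage removal is then 100 × (1 − treated wrinkly CFU / untreated wrinkly CFU).

Inspect both suspensions for clumps, since unequal dispersal would distort that ratio. Do not simply discount the existing totals by a fixed amount, because the expected frequency is poorly established and needs measuring locally.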